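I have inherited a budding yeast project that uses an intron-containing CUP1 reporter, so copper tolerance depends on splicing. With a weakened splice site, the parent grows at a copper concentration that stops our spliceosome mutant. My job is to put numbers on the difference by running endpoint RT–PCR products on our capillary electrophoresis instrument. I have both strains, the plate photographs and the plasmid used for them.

My first impulse is to use that plasmid, but it was picked for straddling a survival threshold. A trickle of spliced message may keep the parent alive and still give a peak near baseline. I would then be comparing two traces dominated by unspliced product and understating the defect. The capillary has a detection floor just as a gel does.

So I will measure the parent first. If its spliced peak is clear, I can keep the plasmid. Otherwise I need a range of introns, from consensus through mildly weakened to the present one, each tested in both strains on copper and on the instrument.

For the traces, I want the variant with a solid parental peak that drops clearly in the mutant. It is fine if both strains tolerate our copper dose with it, because the weak variant still supplies the plate figure.

I will include the consensus intron in every run to check detection, and show the whole series so readers can connect growth with RNA.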